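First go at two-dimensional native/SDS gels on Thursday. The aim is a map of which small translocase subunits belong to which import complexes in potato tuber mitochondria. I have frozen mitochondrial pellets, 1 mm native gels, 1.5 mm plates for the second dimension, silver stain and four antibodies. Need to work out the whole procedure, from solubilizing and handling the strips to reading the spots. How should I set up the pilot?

I'd run digitonin blue native PAGE followed by Tricine SDS-PAGE, which resolves small subunits. Before Thursday, try 2.5, 5 and 10 g digitonin per g protein if you can; otherwise use 5.

- Thaw on ice, allowing about 150 µg protein per lane. Solubilize for 20 minutes in 30 mM HEPES pH 7.4, 150 mM potassium acetate, 10% glycerol and PMSF.
- Clear at 18,000 g for 20 minutes, add Coomassie G-250 to a quarter of the detergent mass, and run cold, ideally on a 4 to 16% gradient. Load one lane for silver, one per antibody and a spare to freeze.
- Soak strips for 30 minutes in 1% SDS and 1% mercaptoethanol. Rinse well, because thiol inhibits polymerization.
- Position each between the 1.5 mm plates, cast a 16% gel below and surround it with stacker. Include a marker well.
- Blot onto 0.2 µm PVDF, keeping transfer short to retain small proteins.

Subunits of one complex line up vertically. Use respiratory complexes as landmarks, especially complex III near 500 kDa, which contains the processing peptidase in plants. Don't assign spots by summing masses, since bound detergent and lipid can make small membrane proteins run large. This varies between systems, so check positions across digitonin ratios or spike a purified candidate into the extract, if available. Alignment only suggests membership, as unrelated complexes or a subunit's own oligomers may co-migrate, so confirm key assignments by antibody shift or co-immunoprecipitation.

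If subunits sit mostly at the native front, reduce the detergent or try fresh mitochondria. Horizontal streaks usually call for less protein or more detergent.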